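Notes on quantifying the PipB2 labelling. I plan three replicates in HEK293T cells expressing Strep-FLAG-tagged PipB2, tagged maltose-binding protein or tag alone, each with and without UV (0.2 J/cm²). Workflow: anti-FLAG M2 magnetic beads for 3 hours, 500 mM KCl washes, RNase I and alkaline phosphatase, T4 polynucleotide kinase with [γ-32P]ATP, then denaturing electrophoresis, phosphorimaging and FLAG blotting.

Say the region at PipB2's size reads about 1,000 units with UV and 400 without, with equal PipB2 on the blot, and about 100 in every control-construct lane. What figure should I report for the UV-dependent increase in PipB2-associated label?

Let's start with what the phosphorimager sees: any 32P at that position in the gel. We hope it sits on RNA stubs crosslinked to PipB2, but phosphate attached directly to protein looks identical.

Could the antibody beads, or something they capture, supply the band? The antibody heavy chain runs near 50 kDa, and anti-FLAG beads do collect host proteins. But our controls contain the same beads and host lysate, and they read 100 with or without UV. If PipB2 contributed nothing, we would expect about 100 in its lanes too. Bead background would have to rise several-fold in just those lanes to explain our readings, so we can subtract it and move on.

Now, why do we have 300 above background without UV? A co-purifying kinase could label PipB2 with the radioactive ATP, or some tightly bound RNA could survive the washes. If there were no crosslinking and only constant protein phosphorylation, we would see about 400 in both lanes. UV would have to triple that labelling to explain the whole increase, which is less likely than crosslinking, though these lanes don't identify the labelled molecule. Before calling it RNA, we would omit polynucleotide kinase and check that reducing RNase produces an upward smear.

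With equal PipB2 on the blot, we compare 900 with 300. We report a UV-dependent increase of about 600 units, or threefold after background subtraction, calculated within each replicate. The raw 2.5-fold ratio still includes background, and "PipB2-associated label" is the right description.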